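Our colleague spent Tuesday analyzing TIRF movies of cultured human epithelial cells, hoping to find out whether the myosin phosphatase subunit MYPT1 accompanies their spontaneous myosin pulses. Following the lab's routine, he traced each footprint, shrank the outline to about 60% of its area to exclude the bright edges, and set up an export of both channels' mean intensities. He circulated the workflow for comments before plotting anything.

The mask is too large to support a negative answer. In Drosophila follicle cells, phosphatase relocates toward myosin with little change in its basal total. If MYPT1 does likewise, his mask contains both the destination and much of the source. For a patch occupying fraction p, fed evenly by the rest of the footprint, a mask of fraction f preserves p(1 − f)/[f(1 − p)] of the signal. A patch covering a tenth of his cell would show only about 7% of its amplitude.

He should register the cells and add a small square within the half-maximum contour of a time-averaged myosin hotspot, without consulting MYPT1. It should stay put unless the pulses travel. After bleaching correction and normalization, he should cross-correlate the channels there and over the full footprint. Oscillation confined to the square suggests redistribution, whereas oscillation at both scales suggests recruitment.

The fly behavior may not carry over. He can check by seeing whether larger squares weaken the signal and whether an inert fluorophore stays steady.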